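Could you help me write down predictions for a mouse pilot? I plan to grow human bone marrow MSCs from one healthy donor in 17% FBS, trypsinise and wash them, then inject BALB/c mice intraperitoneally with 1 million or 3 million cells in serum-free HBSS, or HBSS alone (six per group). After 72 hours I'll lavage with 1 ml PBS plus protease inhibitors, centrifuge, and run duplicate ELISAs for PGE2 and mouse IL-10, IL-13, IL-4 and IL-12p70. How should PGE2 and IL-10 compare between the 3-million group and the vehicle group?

I picture the MSCs leaving a serum-rich dish, waiting briefly in HBSS, and then arriving in a warm cavity with nothing immediately available to attach to. Over minutes to hours, they should clump with each other and with resident macrophages, then settle on the omentum and mesentery. Aggregation and inflammatory signals both induce COX-2 and PGE2 production in MSCs. PGE2 is identical in humans and mice, so it can act on the mouse macrophages and encourage IL-10 production.

My first worry is whether anything remains of this at 72 hours. These are human cells in an immunocompetent mouse, and PGE2 is short-lived, so the assay needs ongoing production. Many MSCs will have died by then, but adaptive rejection takes longer to develop, and some should persist in attached aggregates. Macrophages that engulf the dying cells also tend to make PGE2 and IL-10. Both sources would have to subside almost completely to erase the difference, which seems unlikely just three days after 3 million cells. I may well miss the peak, though.

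I also wonder about the wait after lavage. Protease inhibitors do not block cyclooxygenase, so recovered cells can keep making PGE2 in the tube, and a more cellular lavage could exaggerate the difference. That could matter in warm samples left standing, but should be small with immediate chilling and prompt centrifugation. Adding indomethacin to the lavage fluid would be cheap protection.

I would write down that both PGE2 and mouse IL-10 will be higher in the 3-million group than in the HBSS group, with the 1-million group probably in between. I am more confident about PGE2, since IL-10 in otherwise unchallenged mice may rise only modestly from a baseline near the detection limit. The IL-10 would reflect a host response, while the PGE2 could come from either species, and neither increase would by itself show that living MSCs were required.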